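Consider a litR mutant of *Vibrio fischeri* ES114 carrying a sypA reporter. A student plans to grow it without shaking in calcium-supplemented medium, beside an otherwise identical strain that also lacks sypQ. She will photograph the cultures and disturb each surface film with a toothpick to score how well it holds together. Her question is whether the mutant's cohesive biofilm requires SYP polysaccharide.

A polysaccharide deletion can mislead when it serves as a handling aid and the result is applied to intact cells. For instance, litR loss approximately doubles sypA reporter activity in such cultures without sypQ, while scarcely changing it otherwise.

Here the student is asking whether the biofilm needs the polysaccharide. The deletion is therefore the variable under test, and no promoter ratio passes between backgrounds. She should proceed as planned, growing replicates together and scoring cohesion as well as film presence, since cells lacking sypQ can still form a film.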